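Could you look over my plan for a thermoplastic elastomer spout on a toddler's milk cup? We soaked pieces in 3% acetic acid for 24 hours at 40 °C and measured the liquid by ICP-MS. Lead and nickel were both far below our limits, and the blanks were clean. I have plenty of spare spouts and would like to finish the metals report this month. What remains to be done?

Soak fresh pieces in 50% ethanol, the usual milk simulant, matching the time, temperature and area per volume, and include ethanol blanks. Acid is not reliably the worst case for elastomers. Some formulations release far more lead or nickel into ethanol, enough to turn a comfortable pass into a failure. Keep your acid data, because acid usually extracts more zinc and aluminium, and sometimes more lead. For each element, compare the higher of the two results with its limit. Until then, report milk contact as untested.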